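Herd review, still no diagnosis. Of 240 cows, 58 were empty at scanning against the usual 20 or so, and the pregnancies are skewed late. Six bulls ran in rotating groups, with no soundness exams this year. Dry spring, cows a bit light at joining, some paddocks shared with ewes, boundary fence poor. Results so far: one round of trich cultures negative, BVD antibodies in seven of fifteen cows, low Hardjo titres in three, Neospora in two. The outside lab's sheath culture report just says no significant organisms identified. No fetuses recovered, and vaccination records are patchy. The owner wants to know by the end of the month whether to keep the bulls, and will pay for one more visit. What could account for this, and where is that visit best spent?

My best bet is venereal campylobacteriosis, which routine sheath culture easily misses. Trichomoniasis remains possible after one negative round, followed by subfertile bulls and light condition. The serology doesn't convincingly implicate BVD, Hardjo or Neospora.

Spend the visit on all six bulls, after at least a week's sexual rest. Collect preputial scrapings for Campylobacter fetus venerealis and Tritrichomonas PCR, plus selective Campylobacter culture, arranging transport media beforehand. Request subspecies confirmation, since sheep can carry subspecies fetus. Add soundness exams and BVD ear notches, then condition score 10 to 15 empty cows and take vaginal mucus for PCR and, if available, Campylobacter IgA.

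Hold the bulls apart meanwhile. Cull unsound or trichomonad-positive bulls. For Campylobacter, vaccinate the herd, treat young bulls and replace older ones. If everything is negative, keep sound bulls, vaccinate them and improve feeding.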